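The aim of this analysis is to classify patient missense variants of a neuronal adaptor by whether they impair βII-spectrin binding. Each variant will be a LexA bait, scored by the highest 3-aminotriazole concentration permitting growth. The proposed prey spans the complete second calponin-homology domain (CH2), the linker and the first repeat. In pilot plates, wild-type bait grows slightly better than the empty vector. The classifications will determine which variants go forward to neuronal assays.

Classification will wait until the wild-type signal leaves room to detect a loss. The proposed prey retains the first CH2 helix, which can suppress binding and make harmless and damaging variants look alike. We will therefore build a prey starting just past that helix, with the same end, and compare both across 0–200 mM 3-aminotriazole, including low steps. If the deletion strongly improves wild-type growth and passes expression and specificity checks, including an equivalently truncated paralogue, we will score variants against it. If both preys remain marginal, the variants will stay unclassified.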